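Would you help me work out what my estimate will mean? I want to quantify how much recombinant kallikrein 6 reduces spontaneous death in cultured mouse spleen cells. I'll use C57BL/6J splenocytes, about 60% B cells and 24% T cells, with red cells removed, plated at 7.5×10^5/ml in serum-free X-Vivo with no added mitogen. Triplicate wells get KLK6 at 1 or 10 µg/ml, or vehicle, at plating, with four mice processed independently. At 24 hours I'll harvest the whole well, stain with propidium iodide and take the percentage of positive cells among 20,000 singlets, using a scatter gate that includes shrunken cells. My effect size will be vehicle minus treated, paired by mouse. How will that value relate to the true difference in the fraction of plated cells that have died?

I first wonder whether new cells could dilute the dead ones. If I take illustrative values of 40% dead with vehicle and 25% with KLK6, division alone would need to expand the total by 60%. These are mostly resting lymphocytes without mitogen, and even strongly stimulated ones generally need more than 24 hours to divide. A generous 2% increase in cell number would shift my result by less than one percentage point.

Next I ask whether dead cells vanish before counting. Whole-well harvesting and a gate that includes shrunken cells retain most of them, and there are few phagocytes at this low density. If roughly a tenth disintegrated in each arm, I would measure 37.5% and 23.1%, turning a true 15-point difference into 14.4. To create the whole effect by digesting corpses, KLK6 would have to remove half of them, which seems unlikely for a trypsin-like protease acting for one day.

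I therefore expect your vehicle-minus-treated value to closely approximate the true difference in the fraction of plated cells that have died, perhaps slightly underestimating it. I would report it for each dose in percentage points with a paired confidence interval, defining death as loss of membrane integrity by 24 hours.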